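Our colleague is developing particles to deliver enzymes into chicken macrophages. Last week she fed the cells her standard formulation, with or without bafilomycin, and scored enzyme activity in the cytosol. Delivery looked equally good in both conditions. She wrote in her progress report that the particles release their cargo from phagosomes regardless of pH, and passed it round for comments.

Her data suggest only that delivery needs no strong acidification. In dendritic cells, even 0.5 µM bafilomycin can leave mild acidity and allow escape that ammonium chloride blocks. Labs disagree, so she should check her macrophages. She should put pHrodo on matching particles and watch whether internalised ones brighten from baseline despite the drug. She should also test delivery with just enough ammonium chloride, continuously present, to prevent brightening. Her claim needs delivery to survive both treatments with neutralisation confirmed. A block by the base alone could reflect either a need for mild acidity or compartment swelling.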